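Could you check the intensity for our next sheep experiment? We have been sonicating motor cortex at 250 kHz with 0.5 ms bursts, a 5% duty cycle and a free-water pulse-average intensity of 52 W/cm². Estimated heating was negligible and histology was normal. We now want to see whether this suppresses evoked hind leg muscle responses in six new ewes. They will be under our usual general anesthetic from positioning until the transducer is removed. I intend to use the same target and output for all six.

Keep your existing setting. Carrying an intensity forward becomes a problem when sheep will be awake during sonication. They may then shake their heads or move abruptly despite negligible heating and normal histology, and each needs brief tests to find a level it accepts. Your ewes will be anesthetized for every exposure, with the same target and pulsing as before, so that reason for reducing the dose does not apply.

Check the transducer calibration and estimate the brain exposure as usual. With a skull intensity transmission of about 0.26, your 52 W/cm² gives roughly 13.5 W/cm² in situ. Multiplying by 0.05 gives a temporal average of about 0.68 W/cm².

Use that output in all six ewes and in the off-target controls, and randomize the order of on-target, off-target and no-ultrasound blocks. Hold anesthetic depth steady, since it affects evoked responses. Record from both hind legs, express amplitudes as percentage changes from baseline, and look for a reversible decrease opposite the sonicated hemisphere that does not appear in the controls.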